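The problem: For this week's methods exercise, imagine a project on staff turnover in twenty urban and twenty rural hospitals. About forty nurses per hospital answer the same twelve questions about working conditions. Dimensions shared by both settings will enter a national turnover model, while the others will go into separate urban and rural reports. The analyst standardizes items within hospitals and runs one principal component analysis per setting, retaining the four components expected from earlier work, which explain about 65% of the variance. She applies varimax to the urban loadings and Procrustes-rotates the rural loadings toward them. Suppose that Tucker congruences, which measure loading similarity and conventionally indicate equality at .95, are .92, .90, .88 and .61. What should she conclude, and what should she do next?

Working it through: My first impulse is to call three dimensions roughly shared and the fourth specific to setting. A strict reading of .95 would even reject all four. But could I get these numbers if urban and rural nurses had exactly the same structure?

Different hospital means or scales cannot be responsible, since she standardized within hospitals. Orientation needs more thought. Varimax seeks simple urban axes, so it can blend shared and specific dimensions, and Procrustes only turns the rural solution toward that blend. Suppose that four dimensions are equally strong, three are identical across settings, and the fourth has a congruence of .3. If that fourth makes up 15% of each of three rotated axes and 55% of the last, the congruences come out near .90, .90, .90 and .61. So numbers like hers can arise with three exactly shared dimensions, even before each analysis absorbs its own sampling noise. Several modest real differences could produce them too.

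She can tell these apart by imposing equality and seeing what it costs. I would have her fit both settings in one simultaneous component model, with some loading columns forced to be identical and the rest free in each setting. Keeping four components, she should free zero, one, two, three and then all four, recording the explained variance each time and stopping where further freedom barely helps. She should also confirm that different starting values reach the same solution.

For now, she cannot conclude that the first three dimensions differ. Three common dimensions and one specific dimension is plausible but unproven. The joint model's common components should enter the national model, and its specific ones the separate reports.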